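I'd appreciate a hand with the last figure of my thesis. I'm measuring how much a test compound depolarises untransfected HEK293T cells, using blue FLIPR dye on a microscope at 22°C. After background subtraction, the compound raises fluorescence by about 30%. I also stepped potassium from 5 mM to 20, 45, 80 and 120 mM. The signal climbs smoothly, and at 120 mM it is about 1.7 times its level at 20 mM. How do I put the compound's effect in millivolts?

What catches my eye is that a sixfold rise in potassium gave only 1.7 times the fluorescence. If potassium were setting the voltage, I would expect about threefold or a little more.

Your two points imply an apparent dye charge of magnitude ln(1.7)/ln(6), or about 0.3, whereas the charge should be near −0.7. Your cells may be depolarising much less than the Nernst equation predicts, as HEK cells sometimes do. The compound's effect would be 22 mV using 0.3 but under 10 mV using 0.7, so please don't label the figure yet.

First, check the recordings. Potassium should have replaced sodium, dye and quencher should have stayed constant, and each step needs around 30 seconds to level off.

Second, do the full fit for each preparation. With F0 measured in 5 mM, regress ln(F/F0) on ln(K/5) for your four steps, all of which clear the 10 mM cutoff. Include an intercept and inspect linearity. The slope gives |z| only where potassium dominates, in which case the calibration can match voltage clamp to about 10%.

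Third, if the slope remains well short of 0.6, get an electrical calibration before using it. Ask for perforated-patch voltage clamp with simultaneous imaging, and multiply the slope of ln(F/F0) against voltage by 25.4 mV to obtain |z|. Simply substituting 0.7 is unsafe, because that value has had little testing and your imaging conditions could shift it.

Finally, calculate ΔV = (25.4 mV/|z|) × ln(1.3) with the verified value.

You may be tempted to rescue the data with the Goldman-Hodgkin-Katz equation and someone else's permeabilities. They might suit your cells, but they can also overcorrect, pushing |z| to 1 or beyond and making the effect too small. Use that route if you can measure the permeabilities yourself.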